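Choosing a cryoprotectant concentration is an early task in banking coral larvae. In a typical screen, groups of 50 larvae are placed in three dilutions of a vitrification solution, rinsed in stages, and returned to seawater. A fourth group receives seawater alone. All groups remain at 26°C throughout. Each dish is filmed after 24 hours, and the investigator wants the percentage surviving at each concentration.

A swimmer count measures survival provided that each swimmer represents one starting animal. That condition can fail when coral larvae are vitrified and warmed, because they can apparently crack into pieces that swim on as smaller, well-formed bodies. In such experiments, volumes must be compared with those of untreated controls before the count is interpreted.

The larvae in this screen stayed at 26°C. They never became glassy and were never warmed from that state, so this source of extra swimmers is absent and the ordinary calculation applies.

For each dish, count the larvae that have a normal outline and make directed forward progress. Leave out motionless bodies, those turning on the spot, and ragged debris, even if cilia are beating. Calculate survival as 100 × S/50, where S is the accepted count, and compare each concentration with the seawater group. A larva that has shrunk in the solution is still one larva and is counted once. The results describe tolerance of the solution, and survival through cooling must be tested separately.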